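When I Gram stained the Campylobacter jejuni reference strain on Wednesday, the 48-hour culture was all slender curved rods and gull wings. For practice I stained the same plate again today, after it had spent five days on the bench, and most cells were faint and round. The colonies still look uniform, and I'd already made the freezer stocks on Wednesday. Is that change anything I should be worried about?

No, that's normal. C. jejuni turns into faintly staining coccoid forms as it ages and is exposed to air, and five days on the bench is plenty. With typical morphology on Wednesday and uniform colonies, nothing suggests contamination, and your stocks were made while the culture was healthy.

Discard the old plate, since it may no longer subculture, and use 24 to 48 hour growth for future stains and tests. When you next need the strain, scrape a little from a vial without thawing it onto blood agar, and incubate microaerobically at 37 or 42°C for 48 hours. That doubles as the routine viability and purity check on your new stocks. Counterstaining with dilute carbol fuchsin instead of safranin will make the gull wings easier to see.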